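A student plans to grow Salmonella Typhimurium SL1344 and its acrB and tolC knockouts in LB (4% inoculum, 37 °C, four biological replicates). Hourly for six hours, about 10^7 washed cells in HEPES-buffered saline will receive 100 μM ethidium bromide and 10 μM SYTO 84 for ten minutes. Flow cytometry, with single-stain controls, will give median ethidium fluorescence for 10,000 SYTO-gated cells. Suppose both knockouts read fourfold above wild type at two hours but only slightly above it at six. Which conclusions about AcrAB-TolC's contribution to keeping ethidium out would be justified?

Ethidium crosses the cell envelope and fluoresces strongly once it intercalates into nucleic acids. The signal after ten minutes therefore reflects the balance between entry and efflux, while SYTO 84 distinguishes cells from debris. Deleting acrB removes the transporter of AcrAB-TolC, and deleting tolC removes an exit channel shared with several other pumps. Each knockout-to-wild-type ratio shows how much that machinery lowers accumulation at that time.

Could the dependence on intercalation create the pattern? Nucleic acid content per cell falls as growth slows, which can dim the signal. However, these strains grow similarly in LB and are compared at the same time point, so that change is shared and largely cancels in the ratio. Behaviour peculiar to ethidium would matter for a claim about all efflux substrates, but the question concerns ethidium itself, so the comparison stands.

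The student can conclude that AcrAB-TolC makes a large contribution to keeping ethidium out at two hours, during exponential growth, when losing it raises the signal fourfold. Because the tolC knockout is no brighter than the acrB knockout, AcrAB accounts for most of the TolC-dependent protection, with other pumps compensating little. At six hours, as the cultures enter stationary phase, the pump makes only a small difference to accumulation in this ten-minute assay.

That smaller contribution does not establish that the pump is absent or inactive, because removing a working pump changes little if hardly any dye enters. The medians already collected help distinguish the explanations. Knockouts falling towards a consistently low wild-type signal would point to a less permeable envelope, whereas wild type rising towards the knockouts would point to weaker efflux. In either case, ethidium exclusion depends strongly on AcrAB-TolC in growing cells and much less by six hours.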